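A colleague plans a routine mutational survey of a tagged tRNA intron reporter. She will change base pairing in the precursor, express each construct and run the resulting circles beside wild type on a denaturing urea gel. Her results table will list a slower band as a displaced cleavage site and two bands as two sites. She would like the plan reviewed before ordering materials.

These bands arise when an endonuclease releases the intron and a ligase joins its ends. The junction records the cuts directly, whereas the gel records only how far the product travels. The two can disagree: in one tagged fly leucine reporter, a helix extension slows the circle with no junction change, and samples yielding one junction run as doublets.

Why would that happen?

The cause of the shift is unknown. The doublet might reflect different folding or modification, or a species such as linear intron, but none of these is established. Nor are doublets universal, as the corresponding tyrosine reporter gives one band.

She should therefore check her own constructs. That means predicting each circle with unchanged cuts, running RT-PCR with divergent primers on wild type and every shifted mutant, and aligning the sequenced junctions to their respective precursors. For doublets, she can first try sequencing each excised band, bearing in mind that carry-over can produce a match.

The survey should go ahead, with the table's cleavage column filled in from sequence.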